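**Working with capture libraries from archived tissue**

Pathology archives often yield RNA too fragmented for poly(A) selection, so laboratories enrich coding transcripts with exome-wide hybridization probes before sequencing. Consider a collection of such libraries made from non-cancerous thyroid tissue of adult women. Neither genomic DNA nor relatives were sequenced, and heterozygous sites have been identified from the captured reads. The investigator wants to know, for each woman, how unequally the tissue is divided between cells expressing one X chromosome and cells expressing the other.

Capture changes which molecules are sequenced, but the counts still describe whatever RNA entered the tube. Reading the X allele ratio directly as a cell fraction assumes that the library is otherwise balanced. Some RNA-seq libraries are not, even after reference-bias filtering. Material from a second individual is one plausible, unproven explanation. Since a global disturbance affects the entire X, agreement among its genes offers no protection. Each library needs an internal control, which autosomes provide.

Process the X together with chromosomes 7 and 8, its closest matches in length, using one variant caller and one set of thresholds.

First, correct mapping bias, demand ten reads per allele, and retain each gene's deepest SNP. Remove sites whose mean reference fraction across the collection falls outside 0.40–0.60.

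Second, mask pseudoautosomal and escape regions on the X. These appear as megabase bins averaging under about 0.65 in samples provisionally estimated at 0.70 or above. Relax both values downward if few samples are skewed.

Third, fold each reference fraction r into x = max(r, 1 − r). For each chromosome with at least ten SNPs, maximize the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), with μ from 0.5 to 1.

Fourth, and most important, **reject the library if chromosome 7 or chromosome 8 gives μ of 0.60 or more.** Plot the three estimates pairwise. A rise in all three signals a global effect, while a rise in one autosome suggests another allelic effect that could also touch the X.

For the remaining libraries, the X estimate approximates the share of cells with the same active copy, of unknown parentage. Values under 0.60 are difficult to separate from balance, and almost total skew goes undetected without DNA genotypes. The screen is empirical and cannot exclude artifacts confined to the X. Check that autosomes in your capture libraries usually fall at 0.50–0.60 before relying on it.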